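Why isn't a non-targeting guide enough to control a prime-editing experiment? According to my reading, the editor's DNA-nicking component can reduce a reporter's protein output merely by being sent to its gene. The mechanism is unknown, but the loss gets counted as successful editing. What I take from this is that a control should make the same journey as the agent, lacking only the activity claimed.

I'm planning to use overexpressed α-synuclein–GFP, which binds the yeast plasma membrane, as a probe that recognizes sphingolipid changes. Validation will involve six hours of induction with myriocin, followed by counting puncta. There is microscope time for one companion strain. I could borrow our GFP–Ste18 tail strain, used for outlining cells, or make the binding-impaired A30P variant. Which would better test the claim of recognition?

My probe both occupies a site and supposedly senses something there, and occupancy alone could generate the signal. A30P looks like the tidy choice, but it loses the location along with any sensing, much as the non-targeting guide does. Its staying diffuse would tempt me to claim lipid recognition without evidence.

In fact, sphingolipid disruption sends even inert, membrane-anchored GFP into puncta, sometimes making it toxic, and leaves soluble GFP alone. So I'll take the Ste18 construct, with its nine-residue tail for lipid anchoring. I need to match vector, promoter and abundance, and see it sitting harmlessly at the plasma membrane before treatment. Both strains will then get vehicle or 1 µM myriocin. Unless α-synuclein responds more strongly than anchored GFP, I'll describe the puncta as a general defect in membrane protein handling and drop the recognition claim.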